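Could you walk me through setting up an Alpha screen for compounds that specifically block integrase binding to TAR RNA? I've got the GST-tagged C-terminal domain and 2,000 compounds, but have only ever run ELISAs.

Think of it as an ELISA without washes: binding brings two beads together, and inhibitors reduce the signal.

1. Get biotinylated TAR, streptavidin donor beads, glutathione acceptor beads, white 384-well plates and an Alpha-capable reader.
2. Start with 25 mM HEPES pH 7.5, 100 mM NaCl, 0.1% RNase-free BSA and 0.01% Tween-20.
3. Cross-titrate protein and TAR from 1 to 300 nM. Work below the peak, since excess lowers signal.
4. Incubate protein with 10 µM compound (1% DMSO maximum) for 15 minutes, TAR for 30, then beads (20 µg/ml each) for 60, in 25 µl under dim light.
5. Screen once DMSO and unlabelled TAR controls give Z′ above 0.5.
6. Counterscreen hits against biotinylated GST and an unrelated protein/RNA pair, then confirm dose responses by anisotropy or gel shift.
7. Test confirmed hits on integrase binding to host INI1 (His-SUMO-tagged residues 183 to 304), which shares TAR's binding surface. Compounds blocking both may be useful but aren't RNA-selective.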